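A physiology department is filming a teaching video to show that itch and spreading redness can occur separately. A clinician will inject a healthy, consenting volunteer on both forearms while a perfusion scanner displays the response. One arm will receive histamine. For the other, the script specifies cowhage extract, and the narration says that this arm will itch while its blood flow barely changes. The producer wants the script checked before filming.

Question 1. Will the second arm behave as narrated?

It probably will not. The narration describes cowhage spicules, which affect about a square centimetre. Injected extract produces a painful response with a flare an order of magnitude larger. Widespread flare needs mechano-insensitive C-fibres, and injection is thought to reach their deeper endings.

Question 2. What should the clinician inject instead?

The clinician should give 50 µL intracutaneously of either 100 mM β-alanine (8.9 mg/mL) or about 20 µM BAM8-22 (0.04 mg/mL), in synthetic interstitial fluid at pH 7.4. These mainly excite mechanosensitive fibres, so itch comes without spreading flare. Although BAM8-22 can liberate mast-cell histamine, its visible effect at this concentration is normally confined to the site.

Question 3. How can the team confirm that the demonstration works?

They should rehearse with a vehicle control, because individuals vary and the evidence base is small. They scan at baseline, 1.5 and 3.5 minutes, then multiply the pixels exceeding baseline noise by pixel area. The larger area should be around 1 cm² or less, well below histamine's, with itch of at least 1 out of 10.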